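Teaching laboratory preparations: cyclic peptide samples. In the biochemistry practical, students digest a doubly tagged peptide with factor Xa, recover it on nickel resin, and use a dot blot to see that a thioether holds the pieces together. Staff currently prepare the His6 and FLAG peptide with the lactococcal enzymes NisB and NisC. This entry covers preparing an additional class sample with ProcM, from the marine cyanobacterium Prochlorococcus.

1. Replace FLAG with HA when installing the ProcA leader. Tags belong to the substrate, and even promiscuous ProcM can reject a highly charged FLAG core that NisBC accepts. The more neutral HA can restore cyclization.
2. Pilot both tags with and without ProcM, because this advice has little testing behind it.
3. Divide each digested spot's intensity by its mock-digested partner's. Scale up a construct that clearly exceeds the enzyme-free ratio, so students receive cyclized material.
4. Revisit the tags for any further enzyme, since tolerances differ.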